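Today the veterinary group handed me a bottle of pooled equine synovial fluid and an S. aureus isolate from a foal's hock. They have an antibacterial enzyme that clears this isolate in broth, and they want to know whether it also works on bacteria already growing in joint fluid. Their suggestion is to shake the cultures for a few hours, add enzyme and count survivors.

"A few hours" is too loose, because the wait sets the aggregate size the enzyme meets. Starting at 10^5 CFU/ml, I would expect 5–30 µm aggregates around hour 6 and visible clumps around hour 9. Both occur in infected joints, and they may respond differently. Other labs get differing timings, so I will image a time course in this fluid and our tubes first. Then I will treat one set at 5–30 µm, before anything is visible, and another after clumps appear. I need both results before saying the enzyme works.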